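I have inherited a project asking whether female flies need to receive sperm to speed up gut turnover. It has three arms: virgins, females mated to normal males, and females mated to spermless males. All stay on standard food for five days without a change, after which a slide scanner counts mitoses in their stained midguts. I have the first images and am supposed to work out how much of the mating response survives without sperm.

Only one of these three arms will have larvae in its food. That matters because virgin vials can acquire microbial slime despite preservatives, and the likely reason is that nothing works the surface. If so, my spermless arm is exposed too. Microbial stress can multiply gut mitoses severalfold. Raised virgins could hide the normal mating response, while a raised spermless arm could pass for an effect of seminal fluid. The scanner would count all those divisions faithfully.

The images cannot tell me how the food looked, so I will first set up all three arms at the project's density and temperature, leave them five days, and look daily for gloss or stickiness.

If I see film, I will increase Nipagin from 1.5 to 3 g/L in every arm, with identical ethanol. Treating only the affected arms would add a dietary difference. Everyone will also move to new food every two days, or daily if film returns. I know of no controlled comparison behind that dose, and Nipagin can shift the microbiota, so I need to check surfaces, deaths and egg laying myself. If the pilot stays clean and virgin counts are low, I can leave the recipe alone.

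At each move I will record the state of each vial. My rule, fixed today, is that slimy vials come out, with losses reported by arm. I will dissect at a set time after mating, add lineage tracing for cumulative replacement, and compare each mated arm with virgins using the vial as my unit.

I expect few divisions and few new enterocytes in healthy virgins. If they are high, I will run the old and cleaner routines together and see whether the baseline drops. If everything is low, I will check copulation, timing and a strain known to respond. I can only call spermless mating ineffective against a clean baseline, with an interval too narrow to include a meaningful increase.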